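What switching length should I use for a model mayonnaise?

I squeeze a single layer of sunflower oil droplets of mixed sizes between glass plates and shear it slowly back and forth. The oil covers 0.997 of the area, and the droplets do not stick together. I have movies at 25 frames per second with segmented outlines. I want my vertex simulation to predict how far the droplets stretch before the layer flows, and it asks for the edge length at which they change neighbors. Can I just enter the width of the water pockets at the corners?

Your proposed length leaves no flat contact between the pockets, so it assumes that edges shrink smoothly until the pockets touch. In a dense, confined emulsion, a contact can collapse abruptly with about one pocket width still flat, even without adhesion. Your simulated droplets would then hold on too long and yield late.

Start with a cutoff of about two pocket widths, center to center. In ℓ = α√((1−φ)/ρ), with φ the oil area fraction and ρ the droplets per area, try α ≈ 4.4 in place of the classical 2.0. That value is model dependent and rests on one emulsion system, so check it twice.

First, track many disappearing contacts and record the pocket separation when shrinkage suddenly accelerates. Repeat at other frame rates and shear rates.

Second, run quasistatic simulations at several cutoffs, matching your size distribution and strain amplitude. Choose the one that reproduces the measured droplet elongation at yield, and compare it with the imaged threshold.

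Measure φ at the droplet equators in every movie, and distrust runs with ℓ√ρ above about 0.3.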